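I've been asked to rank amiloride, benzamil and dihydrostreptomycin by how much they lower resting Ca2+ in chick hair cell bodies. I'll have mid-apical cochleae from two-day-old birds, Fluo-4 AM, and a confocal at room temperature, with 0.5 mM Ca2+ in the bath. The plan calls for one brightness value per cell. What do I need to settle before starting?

Mostly I need to settle which pixels count. I'd normally circle the whole soma, but its punctate top seems to stay bright after tip links break, perhaps because the dye there is trapped. I have only example images and single-cell profiles to go on, and its response to blockers is an open question. If it stays bright, it will compress the differences between my drugs.

The lower soma does respond. Tubocurarine present from before loading cuts its signal by more than half, although poorer dye uptake might contribute. So I'll start with the lower half and add drugs after loading.

I'll load at 10 µM for 15 minutes, wash for at least 15, turn the gain below somatic saturation, and use bundle-to-base profiles to keep puncta outside my box. Then I'll measure upper, lower and whole soma in the same cells before and after 100 µM tubocurarine, beside a sham.

If nothing dims against the sham, I'll check loading and transduction. Equal dimming means whole somata will do. If the lower half dims more, I'll rank the drugs there.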